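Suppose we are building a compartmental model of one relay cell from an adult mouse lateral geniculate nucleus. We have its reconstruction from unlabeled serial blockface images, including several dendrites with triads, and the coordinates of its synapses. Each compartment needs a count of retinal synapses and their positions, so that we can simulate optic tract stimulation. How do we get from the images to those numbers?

First follow each pale or ambiguous bouton through its sections, and strike it from the retinal list if it also receives a synapse. This rule follows from what produces a pale profile.

Retinal axons supply pale boutons, but in this tissue interneuron dendrites supply some too, with overlapping volumes. A compartment's pale count, P, can therefore contain both, and no size threshold cleanly divides them.

Connectivity offers a distinction, since the interneuron terminals are postsynaptic as well as presynaptic. Let F be the pale boutons with an input, shown by parallel membranes and vesicles docked in the sending profile over at least two adjacent sections.

An input can also lie outside the imaged block. Let U be the truncated pale boutons with none visible, which remain unresolved. The retained count is then R = P − F − U.

Since labs obtain different results, F must come from these images. For fully contained boutons on the triad-bearing dendrites, have an independent scorer find F, and compare P/N with (P − F)/N, where N counts all boutons in that set.

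Give the model the synapses made by the R retained boutons, at their measured coordinates, as putatively retinal inputs.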